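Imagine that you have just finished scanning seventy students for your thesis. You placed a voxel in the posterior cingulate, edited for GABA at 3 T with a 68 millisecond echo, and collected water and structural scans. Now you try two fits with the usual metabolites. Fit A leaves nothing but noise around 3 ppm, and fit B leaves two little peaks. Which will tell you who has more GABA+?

Most of you picked A. But macromolecules supply about half that peak, and you never modelled them, so where did they go? Display the GABA curve alone. If it has fattened enough to cover the unrelated signal at 3.2 ppm, you are counting that too. Choose B, provided its GABA stays narrow and its baseline flat.

Then ask anatomy for a second opinion. More grey matter means more GABA, so compare each fit's rank correlation with grey matter fraction, using water-referenced values without tissue correction. Seventy students give only a rough, indirect answer, so trust the curves first.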